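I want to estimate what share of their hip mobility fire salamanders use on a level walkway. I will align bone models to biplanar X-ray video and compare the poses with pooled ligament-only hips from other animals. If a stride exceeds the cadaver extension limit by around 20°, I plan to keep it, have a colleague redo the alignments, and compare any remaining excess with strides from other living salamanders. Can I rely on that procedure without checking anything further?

Yes, you are right to keep the stride. Ordinary walking reads about 20° beyond pooled cadaver extension in at least one fire salamander, so a gap of that size alone is no ground for rejection.

Yes, alignment is also the right thing to check first. Have your colleague work independently from the existing scans, repeating the pelvic registration and any X-ray alignment for both the disputed pose and its nearest cadaver pose. An excess that disappears or lies within repeat error counts against neither stride nor limit.

You cannot count on realignment removing the gap, because it is still unknown whether the motion is real or an offset. Comparing whole strides from living animals is worth trying next, but it may not settle the cause.

Your estimate does need two more checks. Screen the cadavers for leftover muscle and sparse sampling, and compare endpoints, since similar totals can conceal a walking range shifted toward extension. Go ahead with those additions, and report the overlap and any remaining excess as separate numbers.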